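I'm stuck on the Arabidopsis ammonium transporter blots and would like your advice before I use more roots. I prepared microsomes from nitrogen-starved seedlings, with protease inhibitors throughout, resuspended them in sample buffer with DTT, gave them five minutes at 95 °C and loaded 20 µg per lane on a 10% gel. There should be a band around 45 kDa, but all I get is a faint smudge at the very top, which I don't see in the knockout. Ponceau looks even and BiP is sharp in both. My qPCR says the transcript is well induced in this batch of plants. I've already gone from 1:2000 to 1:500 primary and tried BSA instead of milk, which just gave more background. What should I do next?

Skip the 95 °C step. Ammonium transporters are very hydrophobic and aggregate when boiled, and that smudge, absent from the knockout, is probably your protein.

- Use leftover unboiled microsomes if you have any, as boiled samples won't recover. Compare 30 minutes at room temperature and at 37 °C with a boiled control, in sample buffer with 2% SDS and 100 mM fresh DTT.
- Return to 1:2000 in milk, include the knockout and transfer the stacking gel too.
- Expect the smudge to give way to a band at or somewhat below 45 kDa. Higher specific bands may be dimers or trimers, which can survive SDS.

If it stays at the top, add 6 to 8 M urea to the sample buffer and solubilise at room temperature.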